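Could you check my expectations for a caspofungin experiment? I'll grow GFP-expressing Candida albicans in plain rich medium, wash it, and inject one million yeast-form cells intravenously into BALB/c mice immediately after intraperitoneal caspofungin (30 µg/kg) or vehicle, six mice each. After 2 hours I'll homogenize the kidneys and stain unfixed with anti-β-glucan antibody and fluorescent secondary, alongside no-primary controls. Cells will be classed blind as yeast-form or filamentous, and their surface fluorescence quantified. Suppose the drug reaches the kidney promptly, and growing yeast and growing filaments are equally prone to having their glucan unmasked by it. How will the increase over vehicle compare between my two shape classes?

The comparison depends on how much wall each class builds while the drug is present. Caspofungin inhibits new β-1,3-glucan synthesis, so at a low dose and over a short exposure, unmasking should occur mainly where the wall is growing and being remodelled. Equal susceptibility of growing cells gives equal increases only if both classes actually grow.

The main risk is that the yeast-form cells will be leftover inoculum. Every injected cell starts with a wall made in drug-free medium. Serum and 37°C strongly favour germination, so cells that resume growth in the mouse will mostly produce germ tubes and be scored as filamentous. Two hours allows roughly one budding cycle at best, and less after adaptation to the host. The remaining yeast will therefore be largely original cells that have grown little, including some that are delayed, damaged or phagocytosed. This probably describes most of the class, which is enough to change the answer. Vehicle subtraction and no-primary controls cannot correct it, because shape itself sorts the cells by growth during treatment.

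A smaller concern is that each young filament retains its old mother cell. Averaging fluorescence over both parts will dilute the germ tube's signal, perhaps by roughly half. That would narrow the difference between classes but is unlikely to reverse it.

The filamentous class should therefore show the larger increase over vehicle, concentrated on the germ tubes, while the yeast-form class should show little or none. This would resemble filament-specific unmasking even though growing cells of both forms are equally susceptible. For a fair comparison, label the inoculum wall covalently with a dye distinct from GFP and the secondary, then compare antibody signal per area on unlabelled new buds and new germ tubes. New buds may be scarce at two hours, so a later harvest or a yeast-locked strain may be needed.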